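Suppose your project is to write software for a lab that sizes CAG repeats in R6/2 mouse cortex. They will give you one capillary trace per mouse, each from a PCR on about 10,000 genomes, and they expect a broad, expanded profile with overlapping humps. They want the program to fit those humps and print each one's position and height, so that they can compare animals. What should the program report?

You might print each fitted peak with the error from the fit. But that error describes one trace, and it cannot tell you what a second PCR would give. In R6/1 striatum, replicate reactions at this input keep their periodic pattern while the individual peaks move somewhat and change height. R6/2 cortex could be steadier or worse, so you have to measure it.

Ask the lab for six to eight independent PCRs from one expanded cortical extract, and fit them with identical settings. Do the same peaks return, with scatter well below the differences the lab cares about? Then accept single traces, with occasional spot checks.

If they don't, a reasonable first attempt is at least three to five PCRs per mouse, separately run and fitted, though you'll have to see how much that helps. Have the program request (s/d)² reactions when that is more, where s is the measured standard deviation and d is the target standard error. It should match peaks, print means, standard deviations and detection counts, and flag peaks that come and go. Without those replicates, it should offer only group summaries.

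So request the replicate traces before you design the output table.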